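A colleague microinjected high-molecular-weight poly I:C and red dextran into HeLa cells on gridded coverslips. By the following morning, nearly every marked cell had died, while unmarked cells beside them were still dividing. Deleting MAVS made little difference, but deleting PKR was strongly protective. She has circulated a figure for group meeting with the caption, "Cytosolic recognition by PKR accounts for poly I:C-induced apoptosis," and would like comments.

The figure supports a role for PKR, but "accounts for" goes too far. Expect PKR activation alone to kill only about half of HeLa cells. Rapid, nearly complete killing also draws on endosomal TRIF signalling, which turns deadly as translational arrest drains cFLIP and frees caspase 8. The dividing bystanders reveal nothing about compartments within a marked cell.

The priority is to repeat the injections in cells lacking TRIF and cells lacking both TRIF and PKR, alongside the existing lines. She should revisit each grid position repeatedly between 3 and 24 hours, because partial protection may be hidden by morning.

She should also pretreat separate wild-type coverslips for six hours with 20 µM chloroquine or 20 mM ammonium chloride. Less death despite persistent G3BP1/TIAR granules would implicate acidified endosomes while indicating that PKR still works. Assigning that effect to TLR3 requires its own knockout.

For group meeting, the caption can read, "Injected poly I:C induces apoptosis that is reduced by PKR loss."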